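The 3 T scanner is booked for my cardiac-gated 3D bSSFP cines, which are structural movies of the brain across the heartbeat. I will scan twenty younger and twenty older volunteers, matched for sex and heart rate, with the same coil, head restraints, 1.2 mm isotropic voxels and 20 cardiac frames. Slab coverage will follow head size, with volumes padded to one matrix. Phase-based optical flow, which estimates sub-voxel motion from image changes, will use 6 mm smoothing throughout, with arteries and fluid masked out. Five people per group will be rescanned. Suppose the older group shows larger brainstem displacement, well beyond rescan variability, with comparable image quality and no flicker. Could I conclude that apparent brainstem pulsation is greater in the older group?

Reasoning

Signal from arteries and cerebrospinal fluid can reach slightly beyond a mask, because phase-based filters draw on neighboring voxels. Fluid is bright on bSSFP, the basilar artery lies against the pons, and both fluid spaces and arterial pulsation change with age. The main route to false motion, however, is intensity fluctuation across the cardiac cycle being read as displacement. The stipulated absence of flicker and comparable image quality weigh against that. With those structures masked and the brainstem roughly two to three centimeters across at the pons, residual edge effects are unlikely to explain a large regional difference.

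Processing scale could matter if head size changed the effective filters, since atrophy and coverage differ among people. Here the voxels are always 1.2 mm and every volume is padded to one matrix, so each filter represents the same physical wavelength in everyone. The 6 mm smoothing is likewise five voxels throughout. It may flatten peaks in a slightly smaller, older brainstem, but that would tend to reduce the reported difference.

Timing and head movement offer another route. Matched heart rates and 20 frames give similar temporal sampling, at about 50 milliseconds per frame near 60 beats per minute. More irregular beats in older volunteers would blur the peak and lower the estimate. Movement unrelated to the heartbeat mostly produces blur or ghosting, which would show in image quality, while identical restraints limit cardiac-locked nodding.

Noise can inflate displacement magnitudes because they cannot be negative, but similar image quality implies a similar floor in both groups. Five rescans per group estimate repeatability only roughly, yet that uncertainty matters little for an effect well beyond it. Twenty people per group supply the between-person variation needed for the ordinary comparison.

Yes, that result would support the conclusion that apparent brainstem pulsation is greater in the older group. The wording claims only a difference in image-derived motion, which this design measures comparably. Confidence in that reading is reasonably high, and the scans can proceed as planned.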